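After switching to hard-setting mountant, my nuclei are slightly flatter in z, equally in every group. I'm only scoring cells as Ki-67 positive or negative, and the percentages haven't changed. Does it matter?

No, it doesn't matter for your readout. Hard-setting mountants shrink as they cure and commonly flatten cells a little, but that won't change whether a nucleus is Ki-67 positive, as your unchanged percentages confirm. Carry on, keeping the curing time similar across groups. If you later want nuclear volumes or 3D distances, use a non-setting mountant with a spacer for those samples.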